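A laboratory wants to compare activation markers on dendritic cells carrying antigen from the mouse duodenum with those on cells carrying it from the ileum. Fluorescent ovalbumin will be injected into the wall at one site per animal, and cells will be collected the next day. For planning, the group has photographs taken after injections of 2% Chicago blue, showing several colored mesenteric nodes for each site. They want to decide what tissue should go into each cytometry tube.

The contents of each tube depend on a drainage map, so begin with how a node acquires color.

A tracer occupies some area of gut wall, enters the lymphatics serving that area and travels to their nodes. A colored node therefore identifies the intended segment's drainage only if two conditions hold: the tracer remains local, and it enters lymphatics readily.

Chicago blue and Evans blue at 2% violate the first condition. They spread along gut, vessels and nodes, so the existing photographs probably overstate each territory. India ink and graphite violate the second, making compact deposits without visible drainage. Black Chinese calligraphy ink satisfies both and reaches the node in seconds. Carbon content alone evidently cannot predict performance.

Now carry the error forward. If one node holds L labeled cells among N cells, its labeled fraction is L/N. Adding three similar, unlabeled nodes gives L/(4N). An overly broad map can thus dilute the signal about fourfold. The procedure follows from this.

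1. Obtain calligraphy ink, such as AMI, and try it as supplied in an anesthetized mouse's ileum. Require a compact deposit and a darkened vessel and node within a minute. The supporting evidence is qualitative and covers one brand per ink.
2. For each site, use a fresh mouse, expose the nodes and start recording.
3. Inject 10 µl through a horizontal 29G needle, bevel up, raising a subserosal pocket.
4. Trace the vessel and photograph at one minute. Replace the ink if good pockets fail to drain.
5. Check against the expected anatomy. Of the four small-intestinal nodes, the most proximal serves the duodenum and the most distal serves the ileum.
6. Inject ovalbumin at matching sites in separate mice. After 24 hours, put each node in its own tube.

Confirm that labeled dendritic cells are confined to the mapped nodes, then compare their activation markers.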